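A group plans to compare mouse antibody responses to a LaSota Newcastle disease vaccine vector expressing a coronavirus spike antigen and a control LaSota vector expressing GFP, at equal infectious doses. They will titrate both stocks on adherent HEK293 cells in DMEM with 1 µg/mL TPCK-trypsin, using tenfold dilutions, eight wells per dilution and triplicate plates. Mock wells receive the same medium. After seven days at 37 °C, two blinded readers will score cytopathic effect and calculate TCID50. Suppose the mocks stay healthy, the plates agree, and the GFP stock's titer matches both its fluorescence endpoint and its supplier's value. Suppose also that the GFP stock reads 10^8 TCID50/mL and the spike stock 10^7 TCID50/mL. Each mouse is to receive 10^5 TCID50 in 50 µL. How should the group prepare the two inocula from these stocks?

Each inoculum needs 2 × 10^6 TCID50/mL, which on the reported titers means diluting the GFP stock fiftyfold and the spike stock fivefold. That gives equal infectious doses only if a well infected with either virus is equally likely to be scored as damaged.

Much of the assay is reassuring. Trypsin and a week of culture can detach HEK293 cells, but the mocks stayed healthy. Blinding and agreement among plates make reader bias or a pipetting slip a poor explanation for a tenfold gap. The GFP titer also matches its fluorescence endpoint and the supplier's value, so I trust that number.

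Those last two checks, however, concern only the GFP virus. LaSota is a mild strain that needs added protease to spread in these cells, and visible damage requires considerably more than initial infection. The spike insert is about five times the length of GFP and encodes a membrane glycoprotein, so it could slow replication or alter spread and cell fusion. Wells receiving a few infectious particles might then be infected yet look normal on day seven. Replicate plates would all repeat that error. The spike stock may truly contain less virus, since large inserts can lower yield, but cytopathic effect alone cannot distinguish less virus from less visible virus.

If the spike stock actually matched the GFP stock, a fivefold dilution would give those mice ten times the intended dose. Their responses to the vector and their inflammation could be greater, and the group would attribute to the insert what was caused by dose. I cannot tell whether such an error exists or how large it is, but another titration costs little beside a mouse experiment.

I would have them wait on the dilutions and titrate both stocks side by side, scoring wells by immunostaining for Newcastle disease virus nucleoprotein. They should then dilute each to 2 × 10^6 TCID50/mL by that shared endpoint, in the same diluent, using fiftyfold and fivefold only if staining confirms the original titers.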